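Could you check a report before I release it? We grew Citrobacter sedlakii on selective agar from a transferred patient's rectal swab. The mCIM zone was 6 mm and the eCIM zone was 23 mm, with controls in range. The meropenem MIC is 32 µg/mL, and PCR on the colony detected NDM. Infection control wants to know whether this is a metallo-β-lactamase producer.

Report an NDM metallo-β-lactamase producer and continue infection precautions. Two positive tests deserve doubt when MICs and gene results are missing or disagree with them. At the assay's heavy inoculum, this species' chromosomal serine enzyme, SED-1, can apparently exhaust the meropenem disk, and EDTA may restore the zone by suppressing susceptible cells. Your isolate, however, is meropenem resistant and carries a metallo-β-lactamase gene that explains both zones. Its 17 mm increase exceeds the required 5 mm, so the usual reading stands. You need neither further inhibitor tests nor sequencing to release the report.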